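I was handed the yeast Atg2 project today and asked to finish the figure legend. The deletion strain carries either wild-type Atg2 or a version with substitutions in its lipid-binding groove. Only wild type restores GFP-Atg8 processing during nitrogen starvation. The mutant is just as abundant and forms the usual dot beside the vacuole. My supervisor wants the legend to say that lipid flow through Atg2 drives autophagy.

I should hold that sentence until I know this mutant still tethers membranes. A normal dot shows arrival, but the protein might never catch its second membrane, and that could also block rescue. Some ATG2A transfer mutants reportedly have this defect, although the evidence is one unquantified in vitro observation. I'll titrate both purified proteins and compare fluorescent liposome capture by bead-bound membranes, including a no-protein control. Intact tethering with lost transfer would support our sentence. Meanwhile, I'll write "consistent with a transfer requirement, although defective tethering remains possible."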